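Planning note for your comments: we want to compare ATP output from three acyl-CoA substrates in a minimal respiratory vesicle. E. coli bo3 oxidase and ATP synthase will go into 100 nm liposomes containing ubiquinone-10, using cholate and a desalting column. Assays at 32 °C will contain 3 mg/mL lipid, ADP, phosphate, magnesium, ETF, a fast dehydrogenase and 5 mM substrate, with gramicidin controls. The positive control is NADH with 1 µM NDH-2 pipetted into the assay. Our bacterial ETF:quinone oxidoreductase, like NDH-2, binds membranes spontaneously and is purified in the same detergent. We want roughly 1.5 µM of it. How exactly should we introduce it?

The obvious route is to copy NDH-2 and pipette the oxidoreductase into finished vesicles, which puts all of it outside, where ETF can reach it. Space is no obstacle: 3 mg/mL lipid is about 4 mM, or roughly 45 nM vesicles, so 1.5 µM means some thirty copies each.

The enzyme also brings detergent, both free and protein bound. If each molecule carries around a hundred detergent molecules, that alone adds 150 µM. This is unlikely to dissolve the vesicles, but it could increase their proton leak.

Would success with NDH-2 show that such a leak is tolerable? Only if both pathways drive pumping at similar rates. NDH-2 reduces quinone rapidly, whereas electron delivery through ETF is likely to be much slower, even with a fast dehydrogenase. Because ATP synthesis requires a threshold proton motive force, a leak that NADH easily outruns could abolish synthesis from acyl-CoA. The positive control would look healthy, and gramicidin would not identify the cause.

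That favors introducing the enzyme before detergent removal. Some copies may then face inward, but this costs the same fraction for all three substrates. The substrates could themselves cause leaks, although that matters mainly for long chains, which would disrupt membranes at 5 mM. Short chains should be tolerated.

Failure of direct addition is a plausible risk rather than a certainty, but coreconstitution is the safer choice. Add the oxidoreductase to the lipid and cholate mixture with bo3 oxidase and ATP synthase, at about 0.5 nmol per mg lipid, then desalt and use that one batch for all substrates and the NADH control. If its detergent has a low critical micelle concentration, as dodecyl maltoside does, follow the column with polystyrene adsorbent beads, since desalting removes it poorly. If any substrate has a long chain, compare all three at low micromolar free concentrations.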